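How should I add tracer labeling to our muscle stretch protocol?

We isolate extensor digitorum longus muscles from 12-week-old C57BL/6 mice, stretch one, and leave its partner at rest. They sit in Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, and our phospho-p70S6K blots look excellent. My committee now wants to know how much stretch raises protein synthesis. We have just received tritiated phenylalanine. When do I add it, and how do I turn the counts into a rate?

**Best answer:** Simply adding tracer to that bath could give you a false "no effect." In supplemented Krebs-Henseleit, stretch can raise p70S6K phosphorylation with no detectable rise in synthesis, so your blots cannot vouch for the buffer. **Switch to high-glucose DMEM (25 mM glucose)**, which supports both responses.

DMEM has more amino acids, plus vitamins, but the ingredient that matters is unknown, so don't count on a single additive. The evidence comes from one laboratory and leaves room for a small response in buffer. Pilot the following, confirm that incorporation itself rises, and choose animal numbers from that effect and its variance.

1. Mount both muscles at optimal length, about 13.5 mN passive tension, in DMEM at 37 °C with 95% O₂/5% CO₂.
2. Preincubate for 30 minutes, and change the medium every 30 minutes throughout.
3. Stretch one intermittently by 15% for 90 minutes. Hold its partner at optimal length.
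4. For the last 30 minutes, give both DMEM with 10 µCi/mL ³H-phenylalanine and 2.7 mM total phenylalanine, counting the 0.4 mM already present. Keep an aliquot.
5. Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times.
6. Dissolve it in 0.15 M NaOH for one hour at 55 °C. Assay protein, and count the sample and aliquot.
7. Calculate A/(B × t), where A is cpm per mg protein, B is medium cpm per nmol phenylalanine, and t is 0.5 hours.

Redo your blots in DMEM too. Probe p70S6K Thr389 and 4E-BP1 Ser64, and check that 150 nM rapamycin abolishes their responses relative to rapamycin-treated resting muscles. Show total 4E-BP1 separately, because a fall inflates the ratio. If phosphorylation ever rises without incorporation, examine the medium before using more mice.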